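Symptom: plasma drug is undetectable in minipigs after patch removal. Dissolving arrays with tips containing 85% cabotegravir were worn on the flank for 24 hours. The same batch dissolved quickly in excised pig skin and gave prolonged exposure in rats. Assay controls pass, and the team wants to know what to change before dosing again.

Tips packed with poorly soluble drug can take days to dissolve in living minipig skin, whatever happens in rats or excised tissue. Early removal pulls them out, leaving almost no depot.

Check used arrays for surviving tips, and image insertion to exclude shallow penetration. Then test one, two and three days of wear in live minipigs, measuring leftover drug and plasma levels. Select the briefest tolerated wear at which tips disappear, leftover drug stops falling and plasma drug persists afterward. Evidence is limited, so verify that two days suffices before adopting it.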